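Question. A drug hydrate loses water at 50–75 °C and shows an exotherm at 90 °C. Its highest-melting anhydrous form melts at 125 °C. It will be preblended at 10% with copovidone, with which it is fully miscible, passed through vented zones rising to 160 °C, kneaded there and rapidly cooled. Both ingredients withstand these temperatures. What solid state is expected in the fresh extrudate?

Model answer. The drug transforms before the polymer flows, so any brief disorder could disappear unused. This is probably what happens to preblended carbamazepine dihydrate, which is better kneaded straight into premelted, cooled polymer.

Early recrystallization spoils a product only if the new crystals survive the rest of the barrel. Carbamazepine's can, because it is processed well below its melting point. Here the kneading zone is 35 °C above the melting point of the most heat-resistant form. Whatever crystallizes at 90 °C will melt again and mix with a polymer in which it is soluble, and rapid cooling will set the mixture as a glass. The fresh extrudate should be amorphous, and the single preblend can be run as described.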